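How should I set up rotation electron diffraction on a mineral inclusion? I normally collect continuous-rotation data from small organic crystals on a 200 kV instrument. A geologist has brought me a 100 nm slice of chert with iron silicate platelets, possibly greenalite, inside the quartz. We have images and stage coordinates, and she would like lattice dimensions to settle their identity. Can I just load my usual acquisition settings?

Before rotating, deliberately expose the platelet and surrounding quartz until the quartz turns amorphous. Use imaging-level illumination, tighten it gently if nothing happens, and stay short of full focus. You are finished when the host's spots have dissolved into a broad band around 4 Å and the platelet's remain sharp.

This works because quartz succumbs faster than greenalite or siderite at 200–300 kV. Your usual low-dose settings would keep it intact, and the software would probably find the quartz cell. Rejecting that lattice still leaves peaks from electrons scattered by both crystals.

You cannot undo the exposure, so get calibration, pictures, any valence data and a starting pattern beforehand. Afterwards, verify at that same angle that the platelet's reflections have stayed put. Preview the full rotation range too, and treat any crystalline quartz that swings into the path.

Include an edge-on view, with enough camera length to resolve 0.43 nm⁻¹. You need the approximately 23 Å superlattice plus the 7.2 Å basal repeat, which alone fits several layer silicates.

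The safe exposure window is unquantified, so sacrifice one platelet to see whether it lasts through a sweep.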